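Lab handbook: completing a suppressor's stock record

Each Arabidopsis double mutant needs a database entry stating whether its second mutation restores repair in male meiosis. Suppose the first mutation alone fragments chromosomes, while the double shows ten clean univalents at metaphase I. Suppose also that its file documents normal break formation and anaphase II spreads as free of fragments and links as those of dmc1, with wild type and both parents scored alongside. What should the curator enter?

Enter "repair restored". Clean univalents mislead when they are the only evidence: in Arabidopsis mnd1 dmc1, a large minority of male meiocytes look intact in meiosis I, yet almost all are fragmented in the second division. This file already covers the stage that settles the matter.

1. Cite the anaphase II spreads as the main evidence. They show that the chromosomes stay intact after sisters separate, which is when the damage in mnd1 dmc1 becomes fully apparent.

2. Cite the evidence of break formation. It establishes that there was something to repair.

3. Attach the control images. They show the fragmentation in the original mutant against which the improvement is judged.

4. Record the univalents as a separate trait. Repair can succeed without bivalents forming, and random segregation of univalents can give unequal chromosome numbers and poor seed set without any breakage.

5. Approve the entry without requesting further spreads. The usual reading is supported here, so list the line as repairing its breaks in male meiosis.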